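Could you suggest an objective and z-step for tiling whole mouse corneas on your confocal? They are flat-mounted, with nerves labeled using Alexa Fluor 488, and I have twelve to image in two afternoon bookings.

I'd use a 20x dry objective, NA 0.75 to 0.8, with a 1.5 µm z-step. I don't know which confocal you've booked, so check these starting settings on one cornea.

- Use 488 nm excitation, collect about 500 to 550 nm, and set the pinhole to 1 Airy unit.
- Scan bidirectionally at 1024 by 1024, around 0.6 µm per pixel, with no averaging and 10% overlap.
- Use a focus map and a 30 to 40 µm stack around the subbasal plexus, since mounts are never quite flat.

Expect roughly 50 to 70 tiles. At 25 planes and one second per plane, that is 20 to 30 minutes plus stage movement and setup, so six corneas per four-hour booking is feasible but tight.

If the first runs long, or you need the full stromal depth, tile at 10x with 4 to 5 µm steps, then take 20x stacks at predefined central and peripheral sites. For fine epithelial endings, sample fields at 40x oil with 0.5 µm steps.

Mount the corneas epithelium toward a No. 1.5 coverslip and check flatness beforehand, because wrinkles add planes. Keep the final settings identical and split experimental groups across both afternoons.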